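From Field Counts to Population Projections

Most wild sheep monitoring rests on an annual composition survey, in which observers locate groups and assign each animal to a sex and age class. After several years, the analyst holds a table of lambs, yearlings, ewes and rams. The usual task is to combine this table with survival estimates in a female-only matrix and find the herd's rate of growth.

A yearling column does not guarantee a clean ewe column. Yearlings of either sex often pass for ewes, in proportions that shift between surveys, so applying lambs per ewe only to breeders underestimates recruitment.

Calculate R = lambs / (ewes + all yearlings), which such mistakes cannot alter. Then model female lambs as 0.5 × R × (adult females + 2 × yearling females), all at the same census. The nonbreeding yearling females count twice to represent themselves and the omitted males, assuming that surveys encounter both equally.

Misclassification is mainly inferred from implausibly scarce yearlings, so compare your counts with the expected survivors of last year's lambs.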